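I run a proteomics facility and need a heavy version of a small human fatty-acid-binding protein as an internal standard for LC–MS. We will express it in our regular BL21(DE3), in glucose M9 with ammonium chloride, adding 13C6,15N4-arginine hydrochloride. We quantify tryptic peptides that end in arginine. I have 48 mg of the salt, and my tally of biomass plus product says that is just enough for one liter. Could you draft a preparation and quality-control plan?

Plan on 400 mL. Your 48 mg of hydrochloride, divided by 1.2, is 40 mg of free arginine, and a liter would leave you at only 40 mg/L.

That tally works only if feedback inhibition makes the cells rely wholly on added arginine. BL21(DE3) can make its own, and its incorporation of supplied label traces a sigmoid, with little labeling up to about 40 mg/L and over 85% at 80–120 mg/L. This happens in the culture, so it matters as much for mass spectrometry as for NMR. An underlabeled standard also adds light peptide to the very channel in which you measure your analyte.

1. Grow 400 mL of culture to an OD600 of about 0.6.
2. Add the whole vial, giving 100 mg/L as free arginine. You could stretch to 500 mL at 80 mg/L, but a standard deserves the margin.
3. Induce after 30 minutes, continue for about three hours at 37 °C, and purify.
4. Digest some of the standard alone. For several peptides containing one arginine, integrate the light form and the heavy form, which is about 10.008 Da larger.
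5. Calculate heavy/(heavy + light) for each and average the values. Inspect the isotope envelopes for unexpected labeled species too.
6. Correct your assay for the remaining light fraction, and include a standard-only blank.

Please treat the digest as essential. Support for these doses is limited, and findings elsewhere are inconsistent. Also, 85% may be too low for measuring trace analyte. If you need nearly complete labeling, consider an arginine auxotroph, with its dose worked out separately.

If incorporation falls short, or you move to longer inductions or denser cultures, get enough label for a small series from 40 to 160 mg/L. Fit a sigmoid to the heavy fractions and adopt the lowest dose at which the curve has leveled off.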